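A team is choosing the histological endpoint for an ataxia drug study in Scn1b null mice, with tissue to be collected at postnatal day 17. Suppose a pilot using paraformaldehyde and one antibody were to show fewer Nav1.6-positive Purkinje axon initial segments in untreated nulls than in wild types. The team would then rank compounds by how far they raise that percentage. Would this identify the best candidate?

1. The gap to be rescued rests on one paraformaldehyde stain. Why does that matter?

At this age, glyoxal fixation and a suitable antibody reveal Nav1.6 in nearly all Purkinje segments of both genotypes, leaving almost no gap to close. The pilot's deficit might come from epitope masking or a poor antibody, or it might reflect a smaller amount of channel that an insensitive stain misses.

2. What should precede dosing?

Cross both fixatives with the pilot antibody and another, starting with glyoxal and the new antibody. Use at least three mice per genotype per fixative and one landmark, such as Kv1.2-positive pinceaux confirmed in both genotypes. Score fraction and unsaturated intensity blind, by animal. If the fractions converge but nulls stay dimmer, intensity becomes a candidate endpoint.

3. Would a normal percentage mean that a compound works?

No. Untreated null Purkinje cells have reduced transient and resurgent sodium currents even with a normal positive fraction. The team should postpone ranking until the staining comparison is done, and judge restored channel function by recording currents.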